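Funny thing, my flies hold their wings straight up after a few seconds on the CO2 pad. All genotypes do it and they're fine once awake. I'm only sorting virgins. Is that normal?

Yes, that's normal. Flies often raise their wings as they go under CO2, most likely because the thoracic muscles contract or relax unevenly as the anaesthetic takes hold. Since every genotype does it and they all recover, it isn't a phenotype, and it won't affect your virgins or crosses.

Carry on sorting, with a few habits that keep them in good shape:

1. Use the lowest flow that keeps them still, and work in batches you can finish in about five minutes, because long exposures can reduce survival and fertility.
2. Lay the vial on its side until they wake, so that they don't stick to the food wings first.
3. If you're scoring a wing posture marker such as Dichaete, or a held-up phenotype, confirm it in awake flies. Curly is still easy to see on the pad.
4. If any are destined for flight, climbing or courtship tests, give them at least 24 hours to recover, and preferably 48.

The only time raised wings deserve a second look is when they stay up in flies that are awake and walking, particularly in one genotype, as that can indicate a flight muscle defect.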